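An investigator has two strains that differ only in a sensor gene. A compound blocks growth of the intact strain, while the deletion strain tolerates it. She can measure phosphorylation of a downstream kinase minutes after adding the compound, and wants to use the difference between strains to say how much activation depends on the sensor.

Let W and M be the wild-type and mutant increases over their vehicle controls. Apparent dependence is 1 − M/W. At low active doses, M may be zero, giving complete dependence. Excess compound can recruit another route even in resistant cells, raising M as W levels off. Apparent dependence then falls, so one high dose understates the sensor's role.

She should therefore measure the wild-type IC90, which inhibits growth by 90%, and test about 1, 10 and 100 times it. The lowest doses with a clear W decide dependence, which she should report with its dose range.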